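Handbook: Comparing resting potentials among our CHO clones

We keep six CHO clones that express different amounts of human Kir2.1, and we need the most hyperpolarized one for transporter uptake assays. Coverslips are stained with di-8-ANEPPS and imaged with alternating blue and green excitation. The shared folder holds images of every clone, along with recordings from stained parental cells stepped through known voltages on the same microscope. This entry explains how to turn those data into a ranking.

One calibration can serve all six clones. Unequal Kir2.1 expression would be a problem with an ASAP-type protein indicator, because the channel reduces that sensor's response and displaces its midpoint, probably through contact with its voltage-sensing domain. Each expression level could then need its own curve. Di-8-ANEPPS is a small dye with no such domain, so that is no reason to change our standard procedure.

1. Confirm that staining time, temperature and optical settings match across the files. Differences in any of them can change the ratio without a change in voltage.
2. Subtract background at each wavelength. An offset left in either image biases the ratio, particularly in dim cells.
3. Draw regions on the plasma membrane and reject cells with heavy internal staining. Dye inside the cell adds light without reporting the surface potential.
4. Calculate R, the blue-excited intensity divided by the green-excited intensity. This largely cancels differences in dye loading.
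5. Fit R = a + bV to the clamped parental cells. A straight line is suitable because the dye responds almost linearly over the physiological range.
6. Convert each clone's ratios with V = (R − a)/b. Average within coverslips and then across days, since cells stained together are not independent replicates.
7. Rank the clones by mean potential and report confidence intervals. The dye's signal is small, so treat closely spaced clones as tied.
8. Confirm the leading clones in current clamp, as for any dye estimate of absolute potential. Membrane lipid composition can also influence the ratio.

Expand the most negative clone that grows well and use it for the uptake assays.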